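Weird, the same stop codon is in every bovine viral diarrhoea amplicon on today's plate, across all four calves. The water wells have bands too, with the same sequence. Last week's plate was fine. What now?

That's contamination, most likely carryover of an earlier PCR product or a plasmid into a shared reagent. With the same sequence in the water wells, none of today's calf results can be trusted, including whether they're positive.

- Search the sequence against your previous amplicons, clones and positive controls. A match including the stop codon points to the source. Check what was opened or handled since last week, too.
- Discard the open water, primer dilutions and master mix. Clean benches, racks and pipettes with fresh 10% bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy DNA.
- Run about eight water controls with fresh reagents and filter tips, set up away from PCR products. Include wells without reverse transcriptase, since bands there mean DNA contamination.
- Once those are clean, re-extract the calves from untouched aliquots, with an extraction blank and water between samples. Add the positive control last.

If only the extraction blank comes up, replace the extraction reagents and check any bovine serum used, which often contains BVDV RNA. If the waters stay positive, order new primers and borrow another room and pipettes, or use primers outside the contaminating fragment.

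Last week's results should stand, given clean controls. For future runs, dUTP with heat-labile UNG helps prevent carryover, although it won't remove the existing contaminant.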